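The caspase inhibitor Z-VAD-fmk also inhibits staphopain A, a protease secreted by Staphylococcus aureus. Compared with vehicle, it lowers the purified enzyme's activity in a concentration-dependent way, though less strongly than the cysteine protease inhibitor E-64. At 80 μM, it also partly reduces lysis of HeLa cells infected with at least one strain engineered to greatly overexpress staphopain A. Such protection is usually read as proof of caspase-dependent death, which risks crediting a host pathway for an effect on a bacterial enzyme.

Staphopain A's proteolytic activity hastens the death of epithelial cells containing S. aureus, so direct inhibition likely explains at least part of the protection. Inhibition inside cells is unproven, however, and the drug could instead block caspases or other host proteases downstream. Unchanged bacterial counts cannot rule out a bacterial target. In at least one strain, losing staphopain A cuts HeLa cell lysis by roughly 80–90% at 6 hours without detectably changing invasion or intracellular numbers up to that time.

The protease speeds killing in HeLa cells, lung epithelial lines and primary tracheal cells, although in HeLa cells killing by bacteria lacking it catches up by 10 hours. Its loss has no clear effect on the death of human neutrophils or macrophages, though low killing in macrophages could hide one. Whether the drug acts on a microbial protease in infections with wild-type S. aureus or other pathogens is unproven, but allow for it there too.

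By default, describe any death the drug reduces as "Z-VAD-fmk-sensitive".

To check your dose, incubate 200 ng purified staphopain A with 200 μM Z-Leu-Leu-Glu-AMC in 200 μl buffer (0.1 M sodium phosphate, pH 7.4, 1.25 mM EDTA, 2 mM fresh DTT) for 22 hours at 37°C. Compare fluorescence (excitation 345 nm, emission 445 nm) with vehicle, E-64 and your working Z-VAD-fmk concentration, subtracting a no-enzyme blank. The assay is informative only if there is activity that E-64 blocks.

If Z-VAD-fmk lowers that activity, report protection as ambiguous between host and bacterial targets. If it does not, staphopain A is an unlikely target at your dose, but host off-targets still need controls.

If your conclusion depends on caspases, first try infecting normal and caspase-deficient host cells without the drug, and see whether the deficient cells die less. Claim caspase dependence only when evidence independent of Z-VAD-fmk shows that caspases are needed, not merely active.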